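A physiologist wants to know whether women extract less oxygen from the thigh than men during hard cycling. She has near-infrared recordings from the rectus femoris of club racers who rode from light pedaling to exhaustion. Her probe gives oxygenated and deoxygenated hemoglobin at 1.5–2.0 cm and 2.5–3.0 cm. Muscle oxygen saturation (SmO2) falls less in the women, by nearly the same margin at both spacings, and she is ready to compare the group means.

Both detector pairs sample subcutaneous fat along with muscle. Because fat desaturates less during exercise, a few millimetres can shrink both recorded falls similarly. Their agreement therefore cannot validate the comparison, especially as women often carry more thigh fat.

Before comparing means, measure adipose thickness at every rider's probe site, however lean the rider. For each pair, calculate total hemoglobin, HbT = HbO + HbR, and SmO2 = 100 × HbO/HbT. Plot the fall from light pedaling to exhaustion against thickness, fit fall = a + b × thickness, and report b with its confidence interval. A negative slope supports dilution by fat, particularly if it persists within each sex and fitness does not explain it. A positive value of 100 × (HbT_long − HbT_short)/HbT_short adds evidence of layering, since muscle holds more hemoglobin.

If falls depend on thickness, describe them as probably attenuated and estimate the sex difference with thickness in the model. Where the sexes barely overlap in thickness, these data cannot separate the two explanations. Adjustment does not recover the true muscle values.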